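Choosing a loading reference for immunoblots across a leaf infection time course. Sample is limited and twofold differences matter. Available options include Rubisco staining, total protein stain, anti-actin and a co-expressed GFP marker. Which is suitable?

Use the total protein stain. It averages over many proteins, so it is the least affected by infection, has a wide linear range and costs no extra sample.

Rubisco often declines as infected leaves yellow, which would inflate your late time points. Actin can also shift, and its signal saturates easily. GFP reports on transformation and expression as well as loading, so it is useful as an extra check in transient assays, but not as the denominator here. Even 35S-driven output may fall or rise in Pseudomonas-infiltrated leaves. This varies between labs, so compare infected and mock GFP against the stain before trusting it as a check.

Load about 10 micrograms per lane, then stain and image the membrane after transfer and before blocking. A fluorescent membrane stain is best for twofold differences. Stain-free gels are equally convenient if you have the imager, and Ponceau will do if imaged carefully at adequate loads. Quantify the same region in every lane with background subtracted, leaving out the Rubisco large subunit at about 55 kDa.

First run a twofold dilution series of pooled leftover extract to find a load where both stain and target respond linearly. Keep each time course on one gel, include that pool on every blot, and use at least three biological replicates.

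If late samples are badly necrotic, total protein itself falls. In that case, extract equal leaf areas in equal volumes and report the signal per area as well.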